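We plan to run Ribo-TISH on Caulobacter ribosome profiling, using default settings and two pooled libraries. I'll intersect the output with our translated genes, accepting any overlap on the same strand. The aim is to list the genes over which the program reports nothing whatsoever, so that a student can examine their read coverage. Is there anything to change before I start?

Accepting any overlap lets a small part stand in for the whole, which misleads whenever a match is taken to mean that the whole was found. In bacteria, Ribo-TISH mostly calls short fragments inside genes, so neither overlap alone nor a shared stop demonstrates recovery. That claim would need something like 70% reciprocal overlap, compared with looser and stricter thresholds.

But you are asking where the program is silent. You will probably get plenty of fragments, and a gene containing one rightly stays off your list, just as it would with a perfect call. Demanding more overlap would mix genes with short calls among those with none. Go ahead with `bedtools intersect -v -s -a genes.bed -b calls.bed`, and give the student the output.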